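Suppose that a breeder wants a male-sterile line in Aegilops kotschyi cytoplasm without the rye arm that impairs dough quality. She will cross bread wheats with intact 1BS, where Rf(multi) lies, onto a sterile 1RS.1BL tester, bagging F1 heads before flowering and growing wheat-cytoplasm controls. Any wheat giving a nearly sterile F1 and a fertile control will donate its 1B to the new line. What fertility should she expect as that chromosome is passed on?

Stray pollen is the usual concern when scoring sterility, but bagging before flowering excludes it.

The less obvious difficulty is that a chromosome is being chosen for lacking a function, on the evidence of one hybrid. Selection of this kind collects both alleles that cannot work and alleles that merely did not work in that hybrid. The latter may become effective again in later generations.

Here, the supposed nonrestoring 1B may carry normal Rf(multi). The breeder could invest several seasons in a female line that sheds pollen and sets its own seed. Her fertile controls offer no assurance, because they connect the sterility to the cytoplasm without connecting it to 1BS.

The likeliest result is a return to about 2 seeds per spikelet in the first backcross to the tester's maintainer, although the dose remains one copy. This expectation is empirical and rests on little material. The cause of the F1 sterility is unknown.

She should therefore choose donors only after backcrossing. Each sterile F1 is pollinated with the 1RS.1BL maintainer, and markers identify the half or so of the progeny that are 1B + 1RS.1BL. These are bagged and scored individually beside a known single-dose restorer, the tester and wheat-cytoplasm plants. A family that matches the restorer has a functional allele and is unsuitable. A 1B should be accepted only if its carriers stay sterile through further backcrosses and with a second tester, and sterility should then be checked in the intended line itself.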